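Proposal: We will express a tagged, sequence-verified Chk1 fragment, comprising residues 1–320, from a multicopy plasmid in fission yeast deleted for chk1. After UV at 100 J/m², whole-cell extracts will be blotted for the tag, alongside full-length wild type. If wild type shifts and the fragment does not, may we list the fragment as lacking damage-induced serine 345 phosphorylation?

Review: This entry would record an absence, using a test validated only on a strong responder. Such tests can turn "less" into "none", because a small response sinks into the background. With multicopy Chk1, only a modest fraction shifts, and a point mutation can make that fraction invisible while wild type still shows. An unshifted point mutant would therefore need immunoprecipitation from about 10 mg of extract, followed by phospho-S345 and tag blots.

That error, however, requires a weak response that could be overlooked. Your fragment ends at residue 320, so it has no serine 345, and the strain carries no other Chk1. Greater sensitivity could uncover nothing at that site.

Run the direct blot as proposed. List the fragment as lacking S345 phosphorylation, give the missing residue as the reason, and confine the statement to that site.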